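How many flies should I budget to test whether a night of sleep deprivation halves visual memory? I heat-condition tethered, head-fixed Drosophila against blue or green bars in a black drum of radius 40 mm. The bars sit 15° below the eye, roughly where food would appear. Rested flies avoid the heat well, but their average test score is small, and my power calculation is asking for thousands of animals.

On black, bars at or below eye level can produce almost no memory despite normal discrimination and heat avoidance. You are probably budgeting to detect half of nearly nothing. Center the bars at +20°, with edges 7.1 and 23.1 mm above the eye. Level every head, since upward pitch subtracts from frontal elevation. That angle is a starting value, so check it in fresh rested flies using (safe time − punished time)/total time with the heat off. Then recalculate your sample size from their mean and spread.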